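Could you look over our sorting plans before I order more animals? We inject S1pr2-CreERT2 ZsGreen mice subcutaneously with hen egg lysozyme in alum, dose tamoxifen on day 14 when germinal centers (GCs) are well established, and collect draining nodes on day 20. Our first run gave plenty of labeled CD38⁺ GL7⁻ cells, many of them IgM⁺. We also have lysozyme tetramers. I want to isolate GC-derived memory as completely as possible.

The change that matters most is adding a readout of division history. Your driver also fires in activated B cells that form memory outside GCs, and they keep arising after GCs mature. Allow for around half your labeled memory having that origin.

Leave the tetramers out of the gating, as GC-independent cells can bind antigen more often than your targets do. Keep the IgM⁺ cells too, because half or more of GC-derived memory can be unswitched.

1. Breed Vav-tTA and Col1a1-tetO-H2B-mCherry into your colony. Doxycycline will shut off the red histone, leaving daughters to share what remains. Retain ZsGreen, since tdTomato is hard to distinguish from mCherry.
2. On day 11, administer 2 mg doxycycline intraperitoneally. Supply 1 g/L with 5% sucrose in the bottles until day 17.
3. Gavage tamoxifen on day 14 and harvest on day 20, as before.
4. Use B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786, and IgM-PerCP-eFluor 710. Reserve near-infrared for viability, CD4, CD8, NK1.1, and F4/80.
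5. Exclude doublets, dead cells, and dump-positive events, then take B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ cells.
6. Calibrate mCherry in every mouse, with follicular cells marking high and CD38⁻ GL7⁺ CD95⁺ cells marking low. Reaching low takes at least four divisions.
7. Sort the low fraction as your target and save the high fraction as the GC-independent comparison.

Outcomes elsewhere have been inconsistent, so treat the first cohort as a test. Look for nearly uniform dilution in GC cells, almost no switching in the high fraction, and greater mutation load, CD80, and PD-L2 in the low fraction. Even then, describe your cells as predominantly GC-derived, because a strong extrafollicular response can also dilute the label.

Should the cross prove unworkable, labeled IgM⁻ IgD⁻ memory is a reasonable fallback, provided your claims cover only that switched subset.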